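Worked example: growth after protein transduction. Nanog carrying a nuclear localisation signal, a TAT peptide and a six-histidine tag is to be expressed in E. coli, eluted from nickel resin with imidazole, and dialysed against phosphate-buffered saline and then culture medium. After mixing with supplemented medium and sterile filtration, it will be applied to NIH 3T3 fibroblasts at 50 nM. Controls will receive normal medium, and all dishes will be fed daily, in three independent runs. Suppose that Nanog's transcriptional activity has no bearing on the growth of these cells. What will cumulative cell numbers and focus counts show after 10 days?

If treated dishes grew differently for a spurious reason, the cause would lie in the protein preparation, since normal medium controls for nothing that accompanies it.

The tagged protein or co-purified endotoxin might stimulate growth. However, 50 nM is only about 2 μg/mL, well below the micromolar levels at which TAT peptides usually disturb cells, and neither the tags nor the localisation signal is a recognised mitogen. Endotoxin can trigger inflammatory signalling in fibroblasts, but should add little to growth already driven by serum. Foci would require sustained escape from contact inhibition, which none of these is likely to provide.

Alternatively, carry-over could suppress growth. Two dialyses should reduce imidazole and nickel to negligible levels, and the second, against medium, prevents dilution of nutrients by saline. With final serum matched and daily feeding, the two arms have essentially the same growth conditions.

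After 10 days, cumulative cell numbers should therefore be indistinguishable within run-to-run variation. Both arms should form contact-inhibited monolayers if left to reach confluence, with no foci or the same low spontaneous background. An inactive tagged protein would help in attributing a positive result, but its absence does not change this prediction.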